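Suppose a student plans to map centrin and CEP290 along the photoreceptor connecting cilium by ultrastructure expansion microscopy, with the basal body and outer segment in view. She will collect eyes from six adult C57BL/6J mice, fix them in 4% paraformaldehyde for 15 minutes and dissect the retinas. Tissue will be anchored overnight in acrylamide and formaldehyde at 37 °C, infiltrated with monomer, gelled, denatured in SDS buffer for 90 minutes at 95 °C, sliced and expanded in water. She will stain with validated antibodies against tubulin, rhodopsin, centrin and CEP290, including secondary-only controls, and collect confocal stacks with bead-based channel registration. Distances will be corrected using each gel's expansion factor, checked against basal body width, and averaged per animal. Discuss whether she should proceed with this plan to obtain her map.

Ultrastructure expansion microscopy was developed on isolated centrioles and cells, where reagents enter easily and little crosslinking resists swelling. Retina is thicker and here is fixed first, so incomplete or uneven expansion deserves consideration. However, fifteen minutes in paraformaldehyde is a light fixation, mouse retina is only roughly 200 µm thick, and dissection removes the tough, collagen-rich sclera. Overnight anchoring, monomer infiltration and 90 minutes of hot SDS should allow adequate penetration and softening.

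The outer segment raises a different concern, because it consists largely of stacked membranes that SDS will dissolve. Yet those membranes are densely packed with rhodopsin, which can be anchored to the gel and preserve the compartment's outline. Fine disc structure may suffer, but the outer segment serves only as a landmark here. Antibody access to the crowded cilium is also unlikely to be limiting, since denaturation and expansion separate proteins, while slicing shortens diffusion paths. Validated antibodies and secondary-only controls reasonably address misleading staining.

Resolution and scale could also constrain the map. The connecting cilium is roughly 1 to 1.5 µm long and 200 to 300 nm wide. About fourfold expansion gives an effective lateral confocal resolution of roughly 60 to 70 nm, enough to follow both proteins along its length and broadly distinguish central from peripheral signal. Finer molecular arrangements lie beyond the stated aim. Colour offsets could create false displacements, but bead registration addresses them. The cilium might also expand differently from the bulk gel, but basal body width provides a check on an adjoining, similarly built microtubule structure. Finally, rods greatly outnumber cones in mice, so the result will mainly describe rods, which rhodopsin staining identifies.

None of these risks is strong enough to justify altering the procedure. The tissue has the properties the method needs, and the likeliest measurement errors already have suitable checks. She should go ahead as planned, with fairly high confidence of obtaining a reliable map at this resolution.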